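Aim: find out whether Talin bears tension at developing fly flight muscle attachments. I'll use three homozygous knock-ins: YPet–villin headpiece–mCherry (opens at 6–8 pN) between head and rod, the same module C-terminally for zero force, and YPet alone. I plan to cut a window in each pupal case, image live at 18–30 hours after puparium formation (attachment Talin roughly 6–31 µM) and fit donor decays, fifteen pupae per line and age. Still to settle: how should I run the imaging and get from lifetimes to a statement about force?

Lifetime tension sensing was developed in thin, stationary cultured cells, where nearly every photon comes from the sensor. Pupae add autofluorescent cuticle and fat, scattering and movement. Short-lived background could mimic FRET, but your window removes the case, and micromolar YPet should dominate what remains. Check untagged pupae, mask the attachments to exclude cytoplasmic Talin, and discard frames with twitching.

The method also assumes that transfer occurs within one molecule. At 6–31 µM, average spacing is roughly 65–40 nm, against a Förster radius of 5–6 nm, so random transfer is negligible. Clustering could bring molecules closer, but is unlikely to dominate. Plotting lifetime against directly excited mCherry intensity is a useful check.

Finally, immature mCherry leaves donors that resemble open sensors. This should largely cancel between lines expressed from the same locus, provided that age and temperature match.

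Your three lines should therefore work. Use time-correlated photon counting with a water objective, matched depth and a measured instrument response. Keep bleaching low and detection below a few percent of the pulse rate, pooling at least 10,000 photons per mask. For each pupa, calculate E = 1 − τDA/τD using amplitude-weighted lifetimes and the age-matched YPet line. Lower efficiency in the internal sensor than in the C-terminal control indicates tension, especially if the gap disappears in the cytoplasm. If open sensors transfer almost nothing, 1 − E(internal)/E(control) roughly estimates the fraction of Talin bearing more than 6–8 pN. Report that fraction, since this switch-like sensor cannot give a mean force.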